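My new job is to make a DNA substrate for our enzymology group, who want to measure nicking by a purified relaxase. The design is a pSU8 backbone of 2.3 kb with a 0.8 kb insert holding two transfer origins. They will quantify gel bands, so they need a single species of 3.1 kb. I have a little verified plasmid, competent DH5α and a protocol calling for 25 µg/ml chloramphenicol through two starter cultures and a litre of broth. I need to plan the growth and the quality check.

I will drop the chloramphenicol to about 10 µg/ml, from the first transformation plate to the final flask. Untransformed DH5α goes into the same media, and I will edge the concentration up only if it grows.

My reason is that paired transfer origins are among the inserts that can make this backbone prone to gaining IS10. Even the protocol's dose can enrich molecules with the element just before the cat coding sequence, presumably because its promoters help struggling cells resist the drug. I could verify both origins perfectly and still hand over a plasmid of 3.1 + 1.3 = 4.4 kb. The DH5α genotype does not rule IS10 out, so I will ask whether anyone has a strain shown to be free of it.

Next, I will put aside some of the verified DNA and omit one starter culture. Fewer generations give an enlarged plasmid less chance to take over.

I will check both the starter and the final preparation by cutting out the insert, having made sure that my enzymes have no sites in IS10. I want just 2.3 and 0.8 kb. A backbone at 3.6 kb suggests insertion, and two backbone bands mean a mixture, which would spoil their quantification. I must also watch for a shrinking insert, since repeated origins could delete.

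Anything suspicious gets PCR over the cat promoter, then sequencing to find the element and its 9 bp flanking repeats. If it is there, I go back to an unaffected colony and regrow under mild selection.

There is not much evidence behind the exact dose. Before promising repeat batches, I will run 10 and 40 µg/ml side by side for six days, diluting 1:1000 and taking a miniprep daily. My saved DNA and a plasmid known to be stable will be the references. Any redesigned substrate will need its own check.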